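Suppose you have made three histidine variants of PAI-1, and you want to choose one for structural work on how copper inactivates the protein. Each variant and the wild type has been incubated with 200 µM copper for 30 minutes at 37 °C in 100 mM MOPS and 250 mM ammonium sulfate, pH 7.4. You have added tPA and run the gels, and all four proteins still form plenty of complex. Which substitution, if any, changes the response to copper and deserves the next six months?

A quick verdict would be that none of these histidines matters, and you might discard the very variant you wanted. Look at your wild type. It survived too, so a resistant variant had no way to stand out. In 250 mM ammonium sulfate, halving wild-type activity takes upwards of 1000 µM copper. In 100 mM, it takes something like 150 µM.

Store all four proteins cold in high salt, then exchange each into 50 mM MOPS and 100 mM ammonium sulfate, pH 7.4, just before use. Titrate the wild type at 4 µM with zero and 5–1000 µM pH-corrected copper. Do this in both buffers, since the midpoints I gave you are only rough guides. Choose a dose that clearly inactivates it in low salt.

Now follow each protein over time at 37 °C, with and without that dose, because substitutions can also alter baseline stability. Convert each half-life to a rate using k = ln 2/t½, and subtract the copper-free rate. The variant whose extra rate falls furthest below the wild type's is your best candidate.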